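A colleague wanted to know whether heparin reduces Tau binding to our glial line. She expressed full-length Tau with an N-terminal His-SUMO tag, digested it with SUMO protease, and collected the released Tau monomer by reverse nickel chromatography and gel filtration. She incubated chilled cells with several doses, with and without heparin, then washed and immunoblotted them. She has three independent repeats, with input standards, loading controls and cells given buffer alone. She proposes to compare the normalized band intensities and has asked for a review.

Her comparison is sound, and she should proceed. An N-terminal fusion deserves a second look in Tau binding work because a bulky partner such as APEX2 can prevent attachment to cells while leaving the heparin-binding repeats intact. The likely explanation is that it covers a membrane-binding region, which requires the partner to be attached when Tau meets the cell.

Here the SUMO was cut off and separated during purification. The cells received Tau with a free N-terminus, so the layout of the expression construct has no bearing on the assay. Recloning with the tag at the other end would add nothing.

She should quantify bands within the linear range, normalize to the loading controls, and subtract the signal from cells given buffer alone. The input standards will let her put separate blots on one scale. She can then compare the curves with and without heparin, pairing samples within each repeat. A consistent reduction would indicate heparin-sensitive binding, and overlapping curves above background would indicate little sensitivity in this line under these conditions.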